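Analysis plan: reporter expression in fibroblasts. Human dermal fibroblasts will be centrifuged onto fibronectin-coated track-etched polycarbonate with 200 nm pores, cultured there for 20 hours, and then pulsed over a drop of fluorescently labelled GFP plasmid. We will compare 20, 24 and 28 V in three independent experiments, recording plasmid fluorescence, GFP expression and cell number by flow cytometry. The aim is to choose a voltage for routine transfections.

The membrane surface can limit delivery when cells are pulsed within minutes of being spun down, probably because they have not yet adhered tightly enough to seal the pores. That schedule can call for an alumina coating. Our fibroblasts have 20 hours to attach, and fibronectin is an established surface for cells cultured on the membrane. We will therefore keep these membranes and analyse the voltage series in the ordinary way.

1. Each experiment will include all three voltages, untreated cells, and cells pulsed without plasmid at each voltage. Seeding density, plasmid concentration and pulse timing will be constant, and treatment order will be randomised.
2. Immediately after pulsing, we will harvest and wash the cells and measure labelled plasmid in an aliquot. We will gate on live single cells and set the positive threshold with the controls that received no plasmid.
3. We will reseed an equal, known number of cells from every condition.
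4. At 48 hours, we will measure the GFP-positive fraction and obtain absolute live cell counts with counting beads. Viability staining alone would miss cells that detached and were washed away.
5. The primary outcome will be the live cell count multiplied by the GFP-positive fraction, divided by the number reseeded. We will also report recovery at the first harvest.
6. Replicate membranes will be averaged within each experiment. We will plot all three experiments and report differences between voltages within each, with their means and confidence intervals.
7. We will choose the voltage giving the highest yield of expressing cells, preferring the lower voltage if the results are indistinguishable.

Cell loss in the controls pulsed without plasmid will be attributed to the pulsing procedure. Additional loss with plasmid will prompt a follow-up at a lower DNA concentration.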